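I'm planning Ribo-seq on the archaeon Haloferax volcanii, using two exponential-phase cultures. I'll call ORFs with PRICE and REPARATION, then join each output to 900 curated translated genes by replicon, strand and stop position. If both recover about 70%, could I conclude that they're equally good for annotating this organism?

Your join reduces an interval to a single point. Intervals of very different sizes then become indistinguishable, so a method returning scraps can tie with one returning complete answers.

In bacteria, PRICE often calls short pieces inside genes, whereas REPARATION generally gets lengths about right. An in-frame piece ends where its gene does. Whether PRICE behaves this way in Haloferax needs checking, but if so, a tie would flatter it and could leave you annotating truncated proteins.

Equal numbers of matching stops don't mean equal numbers of recovered genes. Rescore both callers so that gene and prediction must each cover at least 70% of the other on the same strand (`bedtools intersect -u -s -f 0.7 -r`, with genes as `-a`). Repeat at 1% and 90%. A caller with sound lengths should give three similar values. If either drops sharply, browse the genes it loses and look for nested fragments.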